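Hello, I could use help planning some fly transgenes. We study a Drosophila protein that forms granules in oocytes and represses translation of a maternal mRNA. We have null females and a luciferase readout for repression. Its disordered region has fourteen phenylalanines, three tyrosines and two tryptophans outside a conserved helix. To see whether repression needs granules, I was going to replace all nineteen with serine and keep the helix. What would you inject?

I would start with only the fourteen phenylalanines changed to serine, plus separate tyrosine-only and tryptophan-only lines. Replacing all nineteen could destroy repression for reasons unrelated to granules. In TDP43, tryptophans outside the helix support splicing yet are dispensable for droplets, so preserving a helix guarantees little.

Your protein may divide these jobs differently, so score granules and luciferase in every line at matched protein levels. Add substitutions only if the phenylalanine mutant still condenses. Granules without repression suggest another role for the altered residues. Repression without granules argues that visible condensation is unnecessary.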